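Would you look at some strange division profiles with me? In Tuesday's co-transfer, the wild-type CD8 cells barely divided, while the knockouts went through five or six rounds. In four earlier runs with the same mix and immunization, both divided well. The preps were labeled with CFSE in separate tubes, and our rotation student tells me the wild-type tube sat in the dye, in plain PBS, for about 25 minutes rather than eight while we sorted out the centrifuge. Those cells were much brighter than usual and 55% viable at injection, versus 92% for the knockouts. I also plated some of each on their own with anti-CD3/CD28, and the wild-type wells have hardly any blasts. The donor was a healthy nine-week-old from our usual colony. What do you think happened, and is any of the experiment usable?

The wild-type cells were almost certainly poisoned by overlabeling. Tripling the time in CFSE without protein explains the brightness and poor viability, and their failure with anti-CD3/CD28 shows they were damaged before entering the mouse.

The genotype comparison is lost, even if you gate on survivors. The knockout profiles still show that priming worked, but don't pool them with earlier runs, since they lacked healthy competitors.

For the repeat:

1. Label both tubes together for your usual eight minutes, starting once the centrifuge is free.
2. Quench on the timer with five volumes of cold medium containing 10% serum, so any delay is harmless.
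3. Check for similar brightness and viability above about 85% before mixing.

If congenic markers distinguish the cells, mixing before labeling guarantees equal exposure.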